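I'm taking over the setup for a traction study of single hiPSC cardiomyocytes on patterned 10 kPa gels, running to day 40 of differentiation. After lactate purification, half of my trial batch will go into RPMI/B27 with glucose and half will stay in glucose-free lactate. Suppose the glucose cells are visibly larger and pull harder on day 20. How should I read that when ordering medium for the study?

That would tell me which cells are stronger on day 20, but I need cells that still work on day 40. In this preparation, cells returned to glucose can start out ahead, then weaken and drop out earlier than those left in lactate. Stopping the trial there could hand me the wrong medium.

I can't simply assume lactate wins, either, since labs get different results. I'll log the positions of about 100 cells per medium and revisit them on days 20, 30 and 40, pacing at 1 Hz. For each visit I want the number still measurable, geometric mean force, and each cell's force divided by its own day 20 value. An average alone could look healthy while most of the cells vanish.

I'll tally detached and non-beating cells separately and finish with a live/dead stain, because a lost recording needn't mean a dead cell.

So the big order waits until day 40. If lactate holds force and cells better, and a second batch agrees, I'll skip the return to glucose. If glucose matches or beats it, I'll order glucose.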